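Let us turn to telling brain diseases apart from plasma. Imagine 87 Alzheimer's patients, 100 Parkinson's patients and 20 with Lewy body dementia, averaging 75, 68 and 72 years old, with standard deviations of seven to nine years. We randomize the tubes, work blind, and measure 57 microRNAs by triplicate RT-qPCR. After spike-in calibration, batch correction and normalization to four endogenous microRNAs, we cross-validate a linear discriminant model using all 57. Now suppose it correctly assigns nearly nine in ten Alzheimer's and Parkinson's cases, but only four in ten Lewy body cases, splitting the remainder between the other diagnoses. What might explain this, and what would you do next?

The direction of the errors is informative. Lewy body dementia shares alpha-synuclein pathology with Parkinson's disease, and many patients also have substantial amyloid and tau pathology. If plasma microRNAs reflect these processes, Lewy body cases should lie between the other groups and spill into both, as yours do.

The small class could amplify that pattern. Each training fold has only about 16 to 18 Lewy body cases from which to estimate a mean across 57 measurements. If priors follow group size, that class also starts at about 10%, against 42% and 48%, which considerably narrows the territory assigned to an intermediate group. Eight correct out of twenty is compatible with a true sensitivity of roughly 20% to 60%, so performance is clearly worse but poorly measured.

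I also considered whether the model is merely reading age, since your Lewy body group is intermediate there too. However, a seven-year gap with a standard deviation near eight leaves extensive overlap. Even exact age would separate Alzheimer's from Parkinson's only about two times in three, and a microRNA proxy for age would do worse. Age may contribute a little, but it cannot produce nearly 90% accuracy.

My reading is that the panel distinguishes your Alzheimer's and Parkinson's groups, while Lewy body dementia has an overlapping profile that is too thinly sampled to define well. I would plot the held-out discriminant scores, then refit with equal priors and covariance shrinkage, tuning within the cross-validation, to see how much sensitivity is recoverable and at what cost to the other diagnoses. Next, I would recruit a Lewy body group comparable in size to the others, ideally with amyloid or phosphorylated tau measurements and alpha-synuclein seeding results. If mixed pathology is responsible, the cases called Alzheimer's should be disproportionately amyloid-positive. Then lock the model and test it in an independent cohort.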